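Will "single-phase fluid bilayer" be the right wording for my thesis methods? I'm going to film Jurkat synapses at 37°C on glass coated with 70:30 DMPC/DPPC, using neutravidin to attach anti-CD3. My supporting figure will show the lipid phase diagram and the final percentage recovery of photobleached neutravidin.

Final recovery leaves out speed: neutravidin on this mixture recovers completely but diffuses more slowly than on fully fluid bilayers. The phase diagram, meanwhile, leaves out the protein. Limited wafer imaging shows unidentified nanoscale features after coupling, though glass needs checking.

Compare diffusion coefficient and mobile fraction with equally loaded DMPC on matching glass, in replicate at 37°C. If uniformity matters, take atomic force microscopy images before and after adding neutravidin. Drop "single-phase", and report your measured mobility relative to that reference.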